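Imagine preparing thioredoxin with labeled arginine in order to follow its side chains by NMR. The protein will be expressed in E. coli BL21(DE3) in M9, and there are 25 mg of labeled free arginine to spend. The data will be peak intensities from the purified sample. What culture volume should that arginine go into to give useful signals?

The cells make their own arginine, so the protein receives labeled residues, L, and unlabeled ones, U. The labeled fraction is f = L/(L + U).

At a fixed sample volume and similar yield per liter, signal is proportional to culture volume V times f. A mass m of label at concentration c supplies V = m/c, so signal is proportional to m × f/c.

If f were proportional to c, dilution would cost no signal. For ubiquitin in BL21(DE3) in M9, however, f stays low up to about 40 mg/L, then climbs steeply, becoming high at 80–120 mg/L. Spreading label thinly therefore wastes it. Choose c first and let it set V: 25 mg at 100 mg/L supplies 250 mL, with less protein than a liter would give.

This curve is not established for thioredoxin, and results differ between labs. Grow small cultures at 0, 40, 80 and 120 mg/L, and measure f by mass spectrometry of arginine-containing peptides against the zero-dose control. Plan on 100 mg/L in whatever volume the remaining label allows, going lower only if your curve supports it.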